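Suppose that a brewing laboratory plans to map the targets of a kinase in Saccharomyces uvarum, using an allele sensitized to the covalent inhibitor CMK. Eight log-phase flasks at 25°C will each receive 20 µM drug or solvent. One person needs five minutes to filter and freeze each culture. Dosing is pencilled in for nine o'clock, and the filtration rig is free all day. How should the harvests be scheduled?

Each culture is perturbed once and observed once, so the gap between those events matters. Living systems adjust, and a difference that was large early may later vanish or even reverse. Natural killer cells in mixed blood cultures illustrate this: low oxygen lowers their interferon output on day three, yet they outperform controls after a week, probably because dividing controls lose output.

An afternoon harvest risks being that late measurement. Phosphorylation could have returned, leaving true targets off the list. In liquid cultures of baker's yeast, recovery from CMK can start within about one cell cycle, probably as kinase is renewed and free inhibitor is lost. Experience differs between laboratories, so in this relative it is a possibility to test.

First spot dilute mutant and parent cells on agar with and without 10 µM CMK, a format that can maintain inhibition for days in baker's yeast. Next, blot a known substrate before dosing, at 15 minutes and at intervals through one doubling. If 15 minutes gives strong inhibition, dose the eight flasks five minutes apart, alternating drug and solvent, and harvest each 15 minutes after its own addition.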